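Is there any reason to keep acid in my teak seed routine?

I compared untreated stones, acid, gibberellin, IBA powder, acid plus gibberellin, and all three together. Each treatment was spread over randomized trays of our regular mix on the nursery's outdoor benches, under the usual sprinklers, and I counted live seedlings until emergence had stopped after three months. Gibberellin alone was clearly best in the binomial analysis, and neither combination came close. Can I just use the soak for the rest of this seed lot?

Yes, go ahead with the soak.

The time to hesitate over dropping acid is when the ranking comes from closed dishes and the crop is headed for soil. A dish stays wet and keeps chemicals next to the seed, which may flatter gibberellin alone and penalize a combination. With stony seed, the order can then flip once the containers are being watered and allowed to drain.

Your counts came from your regular mix, on your own benches, under your usual sprinklers. Whatever leaching or drying the crop will experience is already reflected in them. You also included the complete combination, judged by living plants, and waited for the late ones. There is no change of setting left to test, and no reason to retain a hazardous step that gave you fewer seedlings.

Use the same concentration and soaking time on the remainder of the lot. To work out how much to sow, divide the number of plants you need by the seedlings obtained per stone, then add your normal margin for losses.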